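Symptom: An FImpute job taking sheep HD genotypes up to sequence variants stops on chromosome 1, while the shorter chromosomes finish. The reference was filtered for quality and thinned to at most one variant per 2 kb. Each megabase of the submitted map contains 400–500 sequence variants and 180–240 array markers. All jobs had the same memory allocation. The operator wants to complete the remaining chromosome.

Diagnosis: FImpute can lose a whole chromosome to a short block with unusually many sequence variants and few array markers. Where such a block exists, removing it is the first remedy to try. Here, however, both counts are even across every megabase, so there is no such block to remove.

Action: Treat this as an ordinary failure of the largest job. Read the scheduler log, raise the memory or time limit if it was reached, and resubmit the chromosome intact. If neither was reached, check the input formatting.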